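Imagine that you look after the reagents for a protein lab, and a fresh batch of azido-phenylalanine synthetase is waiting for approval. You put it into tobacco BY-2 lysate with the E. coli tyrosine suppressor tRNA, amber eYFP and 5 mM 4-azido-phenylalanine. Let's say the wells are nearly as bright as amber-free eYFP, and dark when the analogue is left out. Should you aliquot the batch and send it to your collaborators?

Ask yourselves what you would see if that tube held no working enzyme. You would still get fluorescence with the analogue and darkness without it. This lysate supports readthrough from the tRNA and analogue alone, possibly because tobacco enzymes load the tRNA. Your dark well shows that the analogue is needed, but you are being asked to approve the synthetase.

So leave out the synthetase, and change nothing else. Call that reading H, the complete reaction C, and the amber-free reference R, each with a template-free blank subtracted. The batch earns credit for (C − H)/R, provided the gain comes back when you repeat the experiment.

Now, what if H is as bright as C? Don't throw the batch away. With both near the reference, there is hardly any space for an improvement. Titrate the enzyme upward from zero, and as a first attempt use less analogue or less tRNA, giving every condition its own enzyme-free well.

You send out the aliquots when the reactions with the batch repeatedly outshine those without it.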